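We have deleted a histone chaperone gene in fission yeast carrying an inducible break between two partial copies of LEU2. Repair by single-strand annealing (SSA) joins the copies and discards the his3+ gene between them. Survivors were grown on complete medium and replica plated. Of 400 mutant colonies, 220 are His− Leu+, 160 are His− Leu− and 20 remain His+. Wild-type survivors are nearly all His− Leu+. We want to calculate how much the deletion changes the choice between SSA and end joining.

Start with what must happen for a colony to be scored Leu+. Its DNA must be repaired to give LEU2, and that gene must then support visible growth by scoring day. A colony that meets only the first condition looks exactly like one that lost his3+ through end joining.

Let N be all colonies, A the His− Leu+ count and B the His− Leu− count. If a fraction f of B carries the SSA product, then:

SSA among survivors = (A + fB)/N.

Here this is 0.55 + 0.40f before background correction. The same plates thus fit anything from 55% to 95% SSA. Calling B end joining simply sets f to zero, and further platings cannot test that choice. The apparent pathway switch depends on a quantity that must be read from DNA.

1. Leave B unassigned, and pick at least 10–20 such colonies per strain from the complete medium.
2. Amplify and sequence their junctions beside parental and Leu+ controls. Score intact LEU2 without the intervening DNA as SSA. Score end joining only from an observed junction, and list failed reactions as unresolved.
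3. Estimate f with a binomial interval and put both limits through the formula. When all n tested colonies are SSA, the 95% lower limit is 0.025^(1/n), or about 83% for twenty, so rare pathways demand more sequencing.
4. Correct for recombinants already present in uninduced controls.
5. Because final colonies cannot reveal timing, follow the rebuilt junction by qPCR, scaled to each strain's 24-hour value.
6. Because late cutting also makes late product, compare those curves with qPCR across the break, relative to an uncut locus.

Report survival, timing and junction type separately. The evidence for hidden SSA products is thin and their cause is unknown, so use your own f. If sequences and phenotypes agree, the original counts stand.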